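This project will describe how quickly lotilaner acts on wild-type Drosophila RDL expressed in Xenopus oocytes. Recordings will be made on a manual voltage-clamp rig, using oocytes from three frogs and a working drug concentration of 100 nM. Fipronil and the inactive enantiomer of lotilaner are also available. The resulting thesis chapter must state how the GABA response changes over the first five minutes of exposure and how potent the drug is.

The primary outcome will be the first peak in lotilaner, analyzed alone and allowing for change in either direction. An allosteric antagonist can potentiate on first contact. With low GABA, we expect that peak near 130% of control and subsequent peaks near 70%. Fitting a steady decline from 100% would exclude the rise by construction.

**Agonist level.** We will first determine the GABA concentration-response curve and select a concentration around EC10 or lower, provisionally 1 μM. This keeps desensitization small and allows an increase to show.

**Eligible recordings.** Only oocytes with no previous drug exposure will count toward onset. Each must give a stable baseline over five 30-second GABA pulses delivered at one-minute intervals. Five further pulses will follow on that schedule, with lotilaner and GABA arriving together.

**Calculation.** Peak and end-of-pulse currents will each be converted to 100 × test current / corresponding current in the fifth control pulse. We will summarize across cells at each pulse number and show individual values. We will never pool successive pulses, since 130% and 70% would average to an apparent absence of effect.

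**Controls.** Separate fresh oocytes will undergo the same sequence with fipronil or the inactive enantiomer. The open-channel blocker fipronil should reduce even the first response. The enantiomer should remain within about 10% of baseline, and we will verify its chiral purity because active contamination matters at high doses. If either control fails, we will investigate before interpreting onset.

**Potency.** Other oocytes will be preincubated for about 75 seconds at each lotilaner concentration and tested with GABA near EC50. Their curve will provide the IC50 only, as it would miss the initial rise and overstate early block.

**Scope.** Our expectation rests on thin evidence at a single pair of concentrations, and the first-pulse values will check it. We will not extend the conclusion to other isoxazolines, other species or treated parasites.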